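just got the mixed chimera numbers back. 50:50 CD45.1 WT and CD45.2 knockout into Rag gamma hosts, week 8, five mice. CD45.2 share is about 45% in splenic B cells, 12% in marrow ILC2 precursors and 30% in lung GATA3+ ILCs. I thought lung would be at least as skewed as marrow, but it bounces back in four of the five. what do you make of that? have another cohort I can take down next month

I'd suspect host cells in the lung gate before calling it a rebound. Rag gamma mice are normally CD45.2, like your knockout, and their lungs can retain immature GATA3+ ILC-like cells that get counted as knockout. Host background barely affects abundant B cells, but it can matter for a small ILC population. The drop from 45% to 12% still supports a cell-intrinsic defect.

Look at absolute counts first. If the true knockout share of donor cells were 12%, host cells would have to make up about a fifth of the lung gate to give you 30%. That's plausible with a thousand or so ILCs per lung, and much less so with tens of thousands. In your existing files, check whether the CD45.2 share is highest in the mice with the fewest ILCs. If you stained ST2 and CD25, recalculate it among double positives, since the host cells lack both. A fall toward 12% fits background, although knockout cells that fail to mature would look the same. Make sure T cells aren't slipping through the dump, too.

Real recovery is the next possibility, since the gene could matter in precursors but less during expansion in tissue. Lung ILC2s also maintain themselves locally, so they needn't mirror week 8 marrow.

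For next month, add two or three untransplanted hosts, irradiated now to match if your dose was sublethal. Not every colony shows this background, so measure it in them and confirm that their ST2+ CD25+ gate is essentially empty. Use counting beads and add Ki-67 to see whether knockout cells are outgrowing WT. The deciding test is to sort CD45.2 lung ILCs unfixed, as Lin- CD90+ CD127+ cells, and run qPCR or digital PCR for your knockout allele against the host Il2rg allele. CD132 staining can help, but it's often too dim to rely on alone.

If they're mostly knockout, the rebound is worth pursuing. If it stays ambiguous, rebuild with CD45.1/CD45.2 WT competitors and CD45.2 knockout marrow in lethally irradiated CD45.1 hosts, so all three sources are distinguishable, and normalize each mouse to its own B cells. Include a matched WT plus WT group, since engraftment can favor either congenic strain.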